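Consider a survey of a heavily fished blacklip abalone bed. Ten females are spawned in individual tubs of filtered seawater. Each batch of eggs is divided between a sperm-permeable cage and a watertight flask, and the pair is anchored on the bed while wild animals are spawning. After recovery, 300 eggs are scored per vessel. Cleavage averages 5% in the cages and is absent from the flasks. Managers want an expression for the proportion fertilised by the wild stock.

Start by listing the routes by which an egg could come to cleave, because they determine whether the flask is a fair baseline. In a self-compatible hermaphrodite, one route is the parent's own sperm. Sealed controls can miss that contribution, so a low total must be apportioned by genotyping offspring. Abalone have separate sexes, and these eggs came from individually held females, so that route is absent. What remains is wild sperm and a background from handling contamination or division without sperm. The usual control correction applies.

Let b be the probability that an egg cleaves through background causes. Cage and flask hold the same batch, handled alike, so estimate b as the number cleaving in the flask divided by the number scored.

Let w be the probability that an egg unaffected by that background is fertilised by wild sperm. A fraction 1 − b of the eggs is available, so the expected proportion cleaving in the cage is

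p = b + (1 − b)w.

Rearranging gives

w = (p − b)/(1 − b).

When b is small, the denominator is close to one and the expression reduces to simple subtraction. Here the estimate of b is zero, so w equals p.

To apply the result, divide each cage's cleaving count by 300, calculate w for each female, and average the ten values. This gives 0.05. Eggs in a cage share a mother and a sperm supply, so the pair of vessels is the unit of replication. The standard error is s/√10, where s is the standard deviation of the ten values. An approximate 95% interval is the mean plus or minus 2.26 standard errors, provided the values are not strongly skewed.

The wild stock therefore fertilised about 5% of the caged eggs during this deployment, and no genotyping is needed to say so.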